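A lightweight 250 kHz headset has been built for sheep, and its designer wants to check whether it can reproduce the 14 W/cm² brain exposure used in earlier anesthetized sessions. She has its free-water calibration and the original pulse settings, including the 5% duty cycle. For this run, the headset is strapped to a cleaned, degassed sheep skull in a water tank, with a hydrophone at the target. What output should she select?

The hydrophone receives whatever the bone transmits, so target intensity equals free-water intensity times transmission. With transmission near 0.26, she needs 14 / 0.26, or about 54 W/cm², in free water. The temporal average at the target is then 14 × 0.05 = 0.7 W/cm².

An awake sheep would add a second constraint, because it might shake its head until the intensity was cut to roughly a third. A bare skull cannot sense or react, so transmission alone determines the answer. She should select 54 W/cm² and verify the target value by hydrophone.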